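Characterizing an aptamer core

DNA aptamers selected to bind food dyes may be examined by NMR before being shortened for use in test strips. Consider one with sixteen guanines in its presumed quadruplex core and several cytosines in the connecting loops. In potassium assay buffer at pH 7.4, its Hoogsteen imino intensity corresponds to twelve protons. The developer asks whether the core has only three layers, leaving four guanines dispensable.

Trimming would be premature. A loop C•C pair stacked on a fourth layer can conceal its four iminos by repeatedly gaining and losing a proton, and cooling may fail to arrest this motion.

Titrate the folded aptamer from pH 4.5 to 9.4 without reannealing, including 5.0 and 5.8. Where intensity is greatest, calculate layers as A/(4a), with A one conformer's Hoogsteen imino area and a its one-proton area. This behavior is sparsely documented and some folds rearrange, so accept the count only if the other signals and conformer ratios persist.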